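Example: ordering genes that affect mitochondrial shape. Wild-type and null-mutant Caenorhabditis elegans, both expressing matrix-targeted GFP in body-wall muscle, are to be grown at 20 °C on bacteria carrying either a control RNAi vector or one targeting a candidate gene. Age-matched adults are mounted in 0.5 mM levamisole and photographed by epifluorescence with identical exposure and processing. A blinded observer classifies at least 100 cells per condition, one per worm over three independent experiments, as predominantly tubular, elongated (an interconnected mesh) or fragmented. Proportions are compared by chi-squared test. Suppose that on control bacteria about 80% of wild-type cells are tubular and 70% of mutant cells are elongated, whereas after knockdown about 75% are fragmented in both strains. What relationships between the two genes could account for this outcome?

Scoring by eye makes borderline cells debatable, but meshes and fragments look very different, and blinded misclassification could not plausibly turn 70% elongated into 75% fragmented. The knockdown is therefore epistatic to the mutation: both normal tubules and the mutant's mesh require the candidate gene.

Two relationships fit. The mutated gene may normally restrain the candidate, which acts downstream to promote fusion or limit fission, so losing that restraint causes elongation. Alternatively, the genes may act in opposing parallel pathways, with the candidate indispensable for any connected network. The candidate cannot act solely through the mutated gene, because knockdown still fragments mitochondria in the null.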